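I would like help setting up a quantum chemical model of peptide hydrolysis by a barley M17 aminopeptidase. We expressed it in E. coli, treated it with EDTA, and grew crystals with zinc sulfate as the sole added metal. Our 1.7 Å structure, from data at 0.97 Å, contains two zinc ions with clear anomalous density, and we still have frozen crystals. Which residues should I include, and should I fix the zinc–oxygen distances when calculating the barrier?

Settle which element those ions are first, because your barrier and distances both depend on it. Such an enzyme can keep host manganese in both sites despite chelation and added zinc. Your anomalous density fits either metal, and restraints can conceal the 0.1 Å difference in bond length. The frequency of this carryover is not established, so it needs a direct check.

Take a fluorescence spectrum of a spare crystal, preferably back-soaked. The manganese line is at 5.90 keV and the zinc line at 8.64 keV. Next, record datasets from that crystal at 0.98 and 1.305 Å, on opposite sides of the zinc edge, without merging Friedel pairs. Compare model-phased anomalous maps at matching resolution, using visible sulfurs as references. Zinc loses about four fifths of its signal at 1.305 Å, while manganese gains about 60 percent. Several neighboring metals also gain, so require agreement with the fluorescence.

Then refine the supported element, targeting 2.15–2.2 Å for Mn–O or 2.0–2.1 Å for Zn–O. Choose your residues from that structure, remembering that the crystal's metal need not be the cofactor in barley.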